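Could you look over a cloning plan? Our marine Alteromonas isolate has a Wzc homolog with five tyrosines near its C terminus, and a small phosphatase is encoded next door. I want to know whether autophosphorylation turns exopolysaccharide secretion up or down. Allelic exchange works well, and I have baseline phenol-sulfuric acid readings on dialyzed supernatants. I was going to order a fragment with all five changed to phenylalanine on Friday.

Hold that order. Those tyrosines may help bind neighboring subunits, and phenylalanine can break the contact just as phosphate does, giving you a backward answer.

Keep the tail and make a Walker A lysine-to-alanine kinase, a phosphatase deletion, and the double mutant. Assay them beside the parent. More polymer from the dead kinase and less from the deletion indicates inhibition, while the opposite indicates stimulation. The double should match the dead kinase if the phosphatase reverses its work. Direction varies among species, so trust your five-site mutant only if it matches the dead kinase.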